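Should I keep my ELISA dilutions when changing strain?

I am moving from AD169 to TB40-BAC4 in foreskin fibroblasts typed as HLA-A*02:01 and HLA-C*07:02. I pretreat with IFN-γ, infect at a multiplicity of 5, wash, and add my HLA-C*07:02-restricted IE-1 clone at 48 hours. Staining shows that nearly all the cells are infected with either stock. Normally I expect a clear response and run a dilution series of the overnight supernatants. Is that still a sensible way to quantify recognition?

Yes, keep your dilution series.

This strain change causes trouble with HLA-A*02:01-restricted pp65 T cells. When first added at 48 hours, they can give only background against TB40-BAC4, despite IFN-γ pretreatment and the absence of US2, US3 and US6. Their response to AD169 probably depends on its unusually heavy pp65 load, and with less antigen the remaining US11 seems to be enough to suppress presentation. Those users need undiluted supernatants and a pilot, although other designs, such as continuous co-culture with engineered T cells, can give pp65 responses.

Your clone, however, sees IE-1 on HLA-C*07:02. That allotype largely resists US11, and the epitope does not come from incoming pp65. Your fibroblasts carry the right allele and are well infected, so proceed as usual.

1. Keep the pretreatment. A suitable schedule is 300 U/mL IFN-γ for 72 hours before infection.
2. Set up replicate wells of uninfected, peptide-loaded and TB40-BAC4-infected cells from the same line. Include AD169 to connect the run with your earlier work.
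3. Wash before adding the clone at 48 hours, so that added cytokine does not reach the ELISA. Wells without T cells will reveal any carryover.
4. Collect supernatants after your normal overnight incubation. Run the usual series for infected and peptide-loaded targets, and read uninfected controls undiluted.
5. Choose readings within the standard curve and multiply by their dilution factors.
6. Report (infected − uninfected) / (peptide-loaded − uninfected) for each strain.

A response clearly above the uninfected wells can be read as recognition in the ordinary way. Its size need not match AD169, and results with these assays differ between labs, so use the first plate to check that your dilutions cover the range. Save some supernatant in case you need to repeat a sample.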